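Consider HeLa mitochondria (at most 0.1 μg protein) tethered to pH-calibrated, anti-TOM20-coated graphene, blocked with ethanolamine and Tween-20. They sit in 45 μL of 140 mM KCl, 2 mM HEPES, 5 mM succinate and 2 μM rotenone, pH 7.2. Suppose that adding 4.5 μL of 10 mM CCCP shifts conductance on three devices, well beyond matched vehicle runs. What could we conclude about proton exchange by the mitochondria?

Start with the dose. Your addition delivers 45 nmol of CCCP, giving about 0.9 mM, roughly a thousand times a usual uncoupling concentration. CCCP is a weak acid with a pKa near 6, so it releases most of its protons at pH 7.2. Your 90 nmol of HEPES includes only about 30 nmol in the basic form. Even with help from succinate, an unneutralized stock should lower the pH by roughly half a unit or more, which vehicle would not reproduce.

Compare that with the mitochondria. At a rough allowance of tens of nanomoles of protons per milligram, collapsing the gradient in 0.1 μg moves only a few picomoles. That would shift bulk pH by around a ten-thousandth of a unit. Uncoupled respiration mostly recycles protons, and although changes near the surface could be larger, they would dissipate quickly.

CCCP is also a hydrophobic aromatic compound that can adsorb to graphene and alter its doping or surface charge. Ethanolamine and Tween-20 won't reliably exclude it, so at this concentration a direct response could equal the entire signal. Your pH calibration cannot separate these contributions.

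You therefore couldn't conclude anything about mitochondrial proton exchange. The likeliest explanation is acidification by CCCP itself, possibly combined with direct doping. Repeat the addition on identically coated, mitochondria-free devices while measuring pH independently, and expect a similar shift. Then use about 1 μM CCCP in pH-matched buffer, confirm depolarization with TMRE, and look for a response that disappears with already de-energized mitochondria.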